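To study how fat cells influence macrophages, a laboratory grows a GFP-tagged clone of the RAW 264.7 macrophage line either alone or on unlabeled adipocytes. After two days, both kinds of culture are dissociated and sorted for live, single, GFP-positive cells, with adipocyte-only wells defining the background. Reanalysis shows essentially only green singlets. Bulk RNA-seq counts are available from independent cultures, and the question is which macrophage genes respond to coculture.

A library pools RNA from every collected cell. If other cell types supply a share f, with expression C against the macrophages' M, the measurement is B = (1 − f)M + fC.

When a reporter is shared, as larval zebrafish *mpeg1.1* is by metaphocytes, neutrophils, and dendritic-like and NK-like cells, even perfect GFP sorting leaves f above zero. Here only one macrophage clone carries GFP, so green purity is macrophage purity. Thus f is approximately zero and B reduces to M. Run the ordinary differential expression analysis, with cultures as replicates.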